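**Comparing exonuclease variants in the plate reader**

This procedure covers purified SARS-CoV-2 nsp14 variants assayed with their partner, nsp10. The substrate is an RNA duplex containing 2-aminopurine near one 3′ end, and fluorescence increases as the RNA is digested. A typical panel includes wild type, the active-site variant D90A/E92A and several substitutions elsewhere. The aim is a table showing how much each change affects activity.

A hasty table would list D90A/E92A as zero by definition, or dismiss its signal as stray RNase. Its status is disputed. Activity dependent on nsp10 has been reported with this reporter, and a related coronavirus mutant can retain some, but other labs detect none by FRET or gels with ample enzyme. Nobody has established why, so pilot your own preparation.

1. Purify the subunits separately, so that each can be tested alone.
2. Start with about 10 µM duplex, 0.01–0.1 µM nsp14, tenfold excess nsp10 and 2 mM magnesium at 30°C. Excite at 310 nm and read at 380 nm. Match concentrations, since abundant enzyme magnifies residual activity.
3. Define zero with enzyme-free substrate, because subtracting a mutant could erase real activity.
4. Calculate conversion as (F − F_RNA)/(F_free − F_RNA), using equimolar intact RNA and free reporter. Free reporter is over tenfold brighter and marks complete release.
5. Choose the reporter position deliberately. A terminal reporter needs one excision. A penultimate one needs two, giving a lag that should lengthen in slow variants and can resemble inactivity.
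6. Read well beyond the wild-type plateau, then compare lags and subsequent linear slopes per unit enzyme. Late endpoints flatter weak variants. Conversion is roughly 1 − exp(−3rt/T), where r is relative rate, t is elapsed time and T is wild type's time to 95%. A hypothetical variant with 5% activity reaches about half by 5T.
7. Assay nsp10 alone, every nsp14 alone, including D90A/E92A, and every mixture. This is the key check on any rise. Activity only on mixing supports intrinsic catalysis, while comparable activity from one component suggests contamination. Wild-type carryover is not excluded.
8. Check the same preparations by FRET or gel, since the readouts may disagree.
9. Rank by measurement, because substitutions outside catalytic motifs can be the more disabling. Report activity as detected or not detected, with conditions and detection limit.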